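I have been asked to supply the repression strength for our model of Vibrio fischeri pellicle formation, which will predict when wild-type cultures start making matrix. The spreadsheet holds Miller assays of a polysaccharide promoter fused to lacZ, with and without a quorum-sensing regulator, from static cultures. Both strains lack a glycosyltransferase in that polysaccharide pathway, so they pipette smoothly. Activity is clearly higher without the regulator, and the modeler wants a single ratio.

The model describes cells that make matrix, and neither of these strains does. I would like to say that the shared deletion divides out, but that holds only if it doesn't interact with the regulator mutation. Blocking synthesis can change how a regulator affects the pathway's promoter, even though the deleted gene encodes no known regulator. My ratio could be close to one in the cells we are modeling.

So I need the comparison with the pathway intact.

1. I'll put the same reporter in wild type, the regulator mutant, the glycosyltransferase mutant and the double mutant.

2. I'll assay independent cultures of all four together, grown statically as for pellicles. Shaking could hide an effect.

3. I'll homogenize whole cultures and check that replicate aliquots agree, since clumps can distort the readings too. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If clumps survive, I'll lyse thoroughly and normalize all four strains to protein in the assayed lysate.

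4. For each background, I'll calculate the fold change and absolute difference. The interaction term of a two-way ANOVA on log activity will test whether the fold changes differ.

5. If they agree, the existing ratio is a reasonable stand-in under these conditions. If only the smooth pair responds, I'll rebuild the strains to exclude secondary mutations, and label a persistent effect background dependent.

6. If the intact pair barely responds, I'll examine other matrix components, such as cellulose, with deletions and reporters. The pellicle may need this polysaccharide while the regulator acts elsewhere.

Evidence for this kind of interaction is narrow and its cause is unproven, so the spreadsheet may turn out to be fine. The four strains will tell me. The number I send the modeler will come from the matrix-producing pair.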